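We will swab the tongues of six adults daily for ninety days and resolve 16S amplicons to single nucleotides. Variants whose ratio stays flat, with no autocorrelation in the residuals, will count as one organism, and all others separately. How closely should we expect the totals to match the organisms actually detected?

Review: The count rests on inferring physical identity from behaviour over time. Separate things can move together under a common influence, while parts of one thing can seem to diverge if it comes in several versions. Here, species sharing a microhabitat may be merged, lowering the total, and gene copies carried in different proportions by coexisting strains may be split, raising it. The evidence is too thin to predict the net error.

A flat ratio does not establish a shared cell, and autocorrelation does not exclude one. Let covariation nominate pairs, then classify both sequences and search for each in whole genomes of both taxa and their relatives. Merge tightly covarying variants that match exactly at separate loci in one genome. Separate those that match different taxa closely and each other's genomes poorly. For close variants never found together, report totals both ways.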